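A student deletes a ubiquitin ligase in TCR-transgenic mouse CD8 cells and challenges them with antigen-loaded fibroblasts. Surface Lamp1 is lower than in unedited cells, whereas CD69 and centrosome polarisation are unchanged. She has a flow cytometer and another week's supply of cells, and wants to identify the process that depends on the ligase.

1. Most people would first add PMA and ionophore to the coculture. Would failed rescue establish a granule defect?

No. These agents substitute for TCR signalling, yet strong degranulation still relies on integrins contacting the target. Defective adhesion or force transmission can lower Lamp1 while leaving CD69 and polarisation untouched.

2. Which comparison is more informative?

She should measure 90-minute Lamp1 with nothing, fibroblasts, drugs (10 ng/mL PMA plus 1 µM A23187), and both, then calculate "both minus drugs". Losing only this quantity suggests a contact failure. Reduced secretion with drugs alone suggests a secretory failure, provided unedited cells respond well above background.

3. What must she check before studying granules?

She should quantify conjugation using differently dyed cells, dividing double-positive events by all T cell events. Any integrin lead calls for ICAM-1 adhesion and DNA tension-probe assays. Since results are inconsistent across labs, she should also test the premise in unedited cells with 10 µg/mL LFA-1-blocking antibody versus isotype. Her fibroblasts need ICAM-1 staining, because targets lacking it may engage other integrins.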